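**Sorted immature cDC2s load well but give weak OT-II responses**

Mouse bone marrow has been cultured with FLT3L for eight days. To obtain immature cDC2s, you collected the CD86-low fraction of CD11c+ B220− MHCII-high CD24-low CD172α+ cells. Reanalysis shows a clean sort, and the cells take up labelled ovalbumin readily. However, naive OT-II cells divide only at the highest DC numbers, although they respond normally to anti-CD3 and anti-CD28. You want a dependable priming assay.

Most people first raise the antigen dose or add LPS. Neither corrects the likely cause, which is the identity of the sorted cells. CD115+ CX3CR1+ precursors can account for half or more of this cDC2 gate, and choosing CD86-low cells enriches them further. They are excellent at capture and poor at priming. Overnight LPS depletes them while increasing mature cDC2s, so an apparent rescue leaves you studying a different mixture.

**Remedy:** Remove the precursors before selecting for immaturity.

1. Pulse the culture for 30 minutes with ovalbumin at 100 µg/mL, then wash.
2. Chill the cells to preserve CD115. Label with a viability dye and antibodies to CD11c, B220, MHCII, CD24, CD172α, CD115, CX3CR1 and CD83.
3. Select live singlets, followed by CD11c+ B220−, MHCII-high and CD24-low CD172α+ events. Drop the CD86 criterion.
4. Set CD115 and CX3CR1 thresholds with fluorescence-minus-one controls. **Accept only CD115− CX3CR1− events as cDC2s.** Save the double positives for comparison.
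5. Within the double negatives, collect CD83− cells as immature and CD83+ cells as mature. Note all three frequencies, since the expected proportions rest on one laboratory's C57BL/6 cultures.
6. Plate a dilution series of each fraction with 25,000 naive OT-II cells per well for three to five days. Monitor viability, because precursors fare badly in co-culture and this may partly explain their weakness.

**Confirmation:** Both cDC2 fractions should prime CD4 cells strongly, and cDC2s left overnight should cluster and extend dendrites. In a separate aliquot, measure fluorescent ovalbumin uptake in a spare channel after one hour at 37°C and 4°C. Expect the brightest cells to be precursors. Correctly sorted cDC2s will probably load less antigen than your previous preparation while stimulating T cells better.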